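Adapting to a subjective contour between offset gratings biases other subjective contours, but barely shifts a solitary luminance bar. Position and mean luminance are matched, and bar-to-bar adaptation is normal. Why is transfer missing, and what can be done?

My first suspect is the change of background. Your adaptor and subjective tests are filled with lines, while the bar sits on a blank field. Tilt aftereffects weaken when backgrounds differ, even at equal mean luminance, possibly because adaptation is specific to its context. Your two working conditions both have matching backgrounds, so the failure needn't mean separate mechanisms.

I'd work through the possibilities in this order:

1. The backgrounds differ. Draw a black bar over the same gratings with the offsets removed, placing the lines midway between the adaptor's. Compare this with uniform gray and with short lines orthogonal to the inducers, at equal mean luminance. To control for intersections, also try stopping the lines short of a 0.1 degree bar, leaving a 0.5 degree strip with ends jittered by up to 0.3 degrees. Check psychometric slopes in case texture merely makes the bar harder to judge.

2. The bar is too salient. A subjective contour probably adapts only some of the neurons that a crisp bar drives. Make it thin, reduce it to two or three times detection threshold, and flash it for 50 to 100 ms. Alternatively, embed it in unoriented noise until its orientation is as hard to judge as the subjective contour's, though this also changes the background. Transfer that grows as the bar weakens supports this account.

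3. The inducers produce their own aftereffect. They are real lines, and may shift the bar in a way that offsets the contour's effect. Keep their orientation fixed while the contour tilts 15 degrees either way, or vary it every few hundred milliseconds. Adapting to aligned gratings with no contour measures their contribution.

Start with a few practiced observers and compare the backgrounds, a faint brief bar and a subjective test, measuring an unadapted baseline for each. Use 60 seconds of adaptation, 5 second top-ups and a gap of about 200 ms, jittering inducer phase to prevent afterimages. Take half the difference between clockwise and counterclockwise adaptation to cancel individual bias.

The gain from matching is uncertain in size, and transfer will probably stay well below bar-to-bar. If it is still absent with matched backgrounds and equally discriminable tests, report it with a confidence interval and run the reverse direction to check for asymmetry.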